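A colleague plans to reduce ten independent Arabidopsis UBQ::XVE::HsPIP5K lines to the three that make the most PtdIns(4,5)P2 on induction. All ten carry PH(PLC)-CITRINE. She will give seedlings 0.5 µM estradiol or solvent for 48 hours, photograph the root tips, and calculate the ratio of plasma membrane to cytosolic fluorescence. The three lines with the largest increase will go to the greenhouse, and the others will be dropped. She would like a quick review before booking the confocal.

A shortlist drawn from these images could label her most active lines as failures. With this construct and this induction, PH(PLC)-CITRINE stays cytosolic in Arabidopsis roots even though seedling lipids shift massively from PtdInsP to PtdInsP2. A strong line and a silent one can therefore give the same ratio, and photographing more roots will not separate them. Endogenous proteins may outcompete the sensor for the lipid, but the cause is unsettled, and the remedy does not depend on it.

She should base the selection on a direct lipid measurement.

1. For each line, prepare three induced and three mock samples, each containing three six-day-old seedlings. Ten lines require 60 samples.
2. Keep the estradiol dose and exposure identical across lines. The shift grows with both, so unequal treatment would distort the ranking.
3. Label every sample with 10 µCi of ³²P-orthophosphate for about 20 hours.
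4. Extract the lipids and separate them by thin-layer chromatography.
5. Quantify PtdInsP and PtdInsP2 by phosphorimaging, and compare each line's induced samples with its own mock samples. An active line gains PtdInsP2 at the expense of PtdInsP.

The confocal is still useful if she can introduce the PtdIns4P sensor PH(FAPP1)-CITRINE in place of PH(PLC). It lies mainly at the plasma membrane in mock-treated roots and loses that localization after induction. This gives qualitative support for kinase activity, though she should not turn it into a ranking.

Her report should describe a rise in seedling PtdInsP2. Whole-seedling extracts do not locate the product, so a statement about the root plasma membrane would need further evidence, such as measurements on root plasma membrane fractions.

My recommendation is to keep all ten lines until the plates have been quantified, then send the three with the largest reproducible lipid shifts to the greenhouse.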